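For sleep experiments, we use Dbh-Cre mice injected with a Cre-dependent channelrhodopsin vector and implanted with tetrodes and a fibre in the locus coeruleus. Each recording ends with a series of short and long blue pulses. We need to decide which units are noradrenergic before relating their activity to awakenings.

1. Tag units whose firing consistently rises during 1 s pulses relative to the preceding second, with matching waveforms. Noradrenergic activation appears to inhibit neighbours, so excitation is probably direct.
2. Keep those that fail to follow brief flashes. Small photocurrents charge these cells slowly, and strict timing can sacrifice a third to a half of responders when expression is weak.
3. Verify selective expression histologically, run opsin-free controls and collision test critical units. The reasoning comes from rats and reports from other labs are mixed, so check it in our mice.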